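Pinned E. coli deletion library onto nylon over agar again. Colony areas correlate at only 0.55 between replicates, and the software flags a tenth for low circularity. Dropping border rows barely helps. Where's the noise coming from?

My first suspect is uneven transfer and spreading on the nylon, since misshapen colonies suggest surface moisture, wrinkles or pins skidding. Pour level plates, dry them until no surface moisture remains, lay the membranes without bubbles and let them wet evenly before pinning. Use fresh, evenly grown source plates and reduce pin pressure if the spots smear.

Next is segmentation, because pale colonies on white nylon give poor contrast. Overlay the detected outlines on twenty flagged colonies. If the colonies are round but the outlines aren't, use diffuse lighting and local thresholding. Rephotographing one plate rotated 180 degrees will show how much noise comes from imaging alone.

Then map the log ratio between replicates by position. Patches suggest moisture or membrane contact, a pattern repeated across plates suggests pins, and smooth gradients suggest agar thickness or drying. Normalise to each plate's median and apply a spatial correction. Ordinary edge effects are unlikely, given that dropping the borders barely helps.

Also check the replicate coefficient of variation. Most deletions grow much like wild type, so 0.55 can reflect a narrow range of true sizes. If replicates agree within about 10% and sick mutants reproduce, the screen may be usable already. Otherwise, pin one source plate with and without nylon. If nylon is worse, try polycarbonate, and use four replicates.

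If colonies stay lopsided, consider motility, since E. coli can move on a membrane even over hard agar. This may not apply to pinned spots on nylon, so check whether your library's fliC and other nonmotile mutants are consistently rounder than the rest.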